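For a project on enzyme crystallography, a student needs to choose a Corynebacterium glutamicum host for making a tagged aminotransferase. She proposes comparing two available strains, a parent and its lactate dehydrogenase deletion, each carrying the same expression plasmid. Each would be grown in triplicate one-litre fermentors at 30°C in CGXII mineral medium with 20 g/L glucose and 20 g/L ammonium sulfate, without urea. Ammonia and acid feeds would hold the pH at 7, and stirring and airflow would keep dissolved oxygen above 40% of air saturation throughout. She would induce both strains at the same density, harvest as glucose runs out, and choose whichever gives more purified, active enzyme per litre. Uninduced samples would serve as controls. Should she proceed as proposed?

Let's see whether anything runs out before the glucose does. At a typical aerobic yield, 20 g/L should make around 8 to 10 g/L of dry cells, which need a little over 1 g/L of nitrogen. The ammonium sulfate supplies about 4 g/L, and the ammonia feed adds more. Leaving out urea therefore won't starve them, and its usual help against acidification is covered by the pH control.

Oxygen would be my next thought, because this organism is known to make lactate when oxygen runs short, and that could separate the strains for reasons peculiar to the vessel. Near the end, 10 g/L of cells using perhaps 5 to 8 millimoles per gram per hour would need 50 to 80 millimoles per litre per hour. A stirred bench fermentor can deliver that, and she has specified more than 40% saturation throughout. So I would expect little lactate from either strain, and quite possibly a tie. That would still answer her question, since she only needs a usable host.

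Could the timing favour one unfairly? Both are induced at the same density and harvested at glucose exhaustion, so they have roughly the same carbon left for making protein. A slower strain gets more hours, but that is a legitimate part of its yield per litre. Harvesting then also avoids leaving the faster one starving while the other catches up.

We might wonder whether the deletion shifts pyruvate or amino acid pools and changes the apparent aminotransferase activity. But she measures purified enzyme, so those metabolites are largely gone, and the uninduced samples will reveal host activity that copurifies. Any real difference in folding or cofactor loading belongs in her score. Triplicates could miss a difference of 10%, but one that small would hardly affect a crystallography project.

I'm fairly confident that the comparison measures what she needs under the conditions she will use. She should proceed as proposed.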